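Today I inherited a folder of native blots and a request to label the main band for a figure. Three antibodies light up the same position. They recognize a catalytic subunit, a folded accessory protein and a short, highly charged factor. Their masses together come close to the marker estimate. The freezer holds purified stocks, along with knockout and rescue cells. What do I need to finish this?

I am tempted to write "ternary complex", but that short factor may be disordered. If so, a complex containing it could sit far higher than I calculate, and its signal here could come from copies bound only to each other. My blots would look the same.

What I need most is a gel with the actual candidates beside the extract. I will build the pairs and the trio, confirm what each contains, and keep them chilled. Each protein also gets its own dilution series. Several native rungs but a single SDS band would point to oligomers. I will probe from top to bottom with every antibody.

Should the trio run high while a pair and a rung both match, my label becomes "probable pair, with separate oligomers". If any component proves membrane-bound, I cannot exclude its complexes until I have spiked the standards into extract, because lipid and detergent move bands.

Then I will see whether co-immunoprecipitation tracks the band in knockouts and rescues, watching for overexpression. Labs disagree about these migration effects, so I must check rather than assume them.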